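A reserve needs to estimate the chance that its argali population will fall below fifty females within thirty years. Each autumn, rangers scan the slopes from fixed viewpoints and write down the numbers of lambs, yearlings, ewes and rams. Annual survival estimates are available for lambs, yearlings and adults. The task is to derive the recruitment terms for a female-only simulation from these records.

The usual approach divides lambs by recorded ewes and multiplies by modeled adult females. Its flaw is that these are different groups, because yearlings of both sexes can pass for ewes at a distance. The resulting shortfall compounds over thirty years and exaggerates the risk of decline.

Suppose rangers see L lambs, A adult females, Y yearling females and M yearling males. They record fractions p and q of the two yearling groups as ewes:

Recorded ewes = A + pY + qM

Recorded yearlings = (1 − p)Y + (1 − q)M

Both fractions are unknown and vary between surveys, so no fixed multiplier repairs the ewe count. Adding the lines, however, cancels them and leaves A + Y + M. For each year, therefore, calculate:

R = L / (recorded ewes + all recorded yearlings, including unsexed ones)

It follows that L = R × (A + Y + M). The simulation has no males, but if both yearling sexes are encountered equally, M = Y. With half of lambs female:

Female lambs = 0.5 × R × (A + 2Y)

If independent data show unequal encounters, substitute 1 + M/Y for 2.

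All these quantities refer to one census. Next autumn's yearlings are today's lambs surviving at rate SL, and its adults are today's yearlings and adults surviving at SY and SA. With next autumn's R, substitution gives the top row:

[2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA]

The first entry rebuilds the denominator without implying that young animals breed.

To check, imagine 100 ewes, 15 yearlings of each sex and 52 lambs. R is 0.40, and 0.40 × 130 returns all 52. Applying R to adults alone gives 40, and counting yearling females once gives 46.

Overlooked lambs remain uncorrected. Evidence for mislabeling is also mostly indirect, so examine the reserve's records. With similar coverage, yearling females should approximate half the previous year's lambs times SL, and repeated shortfalls suggest the problem.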